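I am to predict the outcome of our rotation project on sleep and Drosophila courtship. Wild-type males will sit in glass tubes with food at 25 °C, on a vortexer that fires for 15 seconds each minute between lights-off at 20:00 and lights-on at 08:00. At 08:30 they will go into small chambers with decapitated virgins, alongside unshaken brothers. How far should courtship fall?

Hunger would be the obvious objection, but the males have food throughout.

I am less comfortable about letting the light cycle choose both the length of the treatment and the hour of the test. Convenient limits needn't be the ones at which a behaviour fails, and normal performance within them says little about what happens beyond them.

Our night is ZT12 to ZT0, after which males court at close to normal levels. So I predict little or no fall, and a student tempted to write that sleep doesn't matter for courtship. Perhaps the morning burst of arousal covers for the lost sleep, but I can't offer that as established.

I do know that sliding the 12 hours to midnight-noon (ZT16-ZT4) reduces courtship, and that 16 hours reduces it severely. I'll propose shaking from 20:00 until noon, with a 10-minute assay at 12:30 and 24 males per group, including unshaken controls.

That invites the complaint that we have merely battered them for longer. I'll therefore add males shaken from 04:00 until noon at 30 seconds per minute, giving identical total shaking and an identical finish. If prolonged sleep loss is responsible, they should court much more.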